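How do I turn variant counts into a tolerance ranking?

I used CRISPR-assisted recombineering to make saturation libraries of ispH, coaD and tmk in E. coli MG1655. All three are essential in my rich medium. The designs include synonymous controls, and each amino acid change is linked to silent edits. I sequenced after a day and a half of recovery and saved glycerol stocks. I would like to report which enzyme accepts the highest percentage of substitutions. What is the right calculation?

Divide substitutions present by substitutions designed, but do it after dropout has levelled off in all three libraries. Defective variants can remain even two days after editing, probably because spare enzyme capacity delays their effect. Each gene loses them at its own pace, so early percentages are unevenly inflated. A few points of bias can reverse a close ranking, and there is no established correction factor.

1. Use your current reads to calculate baseline percentages. Estimate editing coverage from the fraction of designed synonymous controls detected.
2. Expand the stocks overnight and sample them as generation zero.
3. Split each into three cultures, keeping OD600 at or below 0.5. Transfer about 1,000 edited cells per variant. If only a tenth of your cells are edited, that means 10,000 total cells per variant.
4. Collect samples at 5, 10 and 15 generations, adding log2(final OD/starting OD) across passages.
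5. Sequence at comparable depth per variant. Accept only reads carrying both the substitution and its silent edits, to suppress sequencing errors.
6. Plot each gene's fraction of edits with fewer than about ten reads against generations. Choose one endpoint where all three curves are largely flat, and extend growth if any is rising. This is the decisive step.
7. Calculate tolerance there, and report the drop from baseline.
8. Check for slow variants, which longer growth can also remove. For those with at least five starting reads, regress log frequency on generations with inverse Poisson variance weights, then subtract the modal slope. Flag strongly negative survivors as impaired or still disappearing.
9. Confirm that catalytic-residue substitutions are depleted and that independently built libraries agree. Reconstruct unexpected survivors individually before calling them functional.

Support for 15 generations is limited to a few genes in one strain and medium, so trust your own curves over that number.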